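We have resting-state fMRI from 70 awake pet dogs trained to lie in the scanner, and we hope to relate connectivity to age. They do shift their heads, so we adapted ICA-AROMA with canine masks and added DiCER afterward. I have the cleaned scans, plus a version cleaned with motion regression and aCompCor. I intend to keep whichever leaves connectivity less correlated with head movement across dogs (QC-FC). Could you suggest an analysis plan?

Your cleaned scans come from an ICA that starts at a random point. Another start removes different components, and DiCER can magnify that difference because it builds its regressors from what remains. Pooling subjects does not cancel this. With a hundred or so humans, mean QC-FC can shift by about 0.1 and change sign. The size in dogs is unknown, so measure it.

Keep the dogs, minimal preprocessing, atlas and DiCER settings fixed. Run ICA-AROMA about ten times per dog with different recorded seeds, and check that the components differ. For each repetition, redo tissue regression, DiCER, filtering and connectivity, estimating all regressors afresh. Then correlate each connection with mean framewise displacement across dogs, and take the signed mean and median absolute correlation. Never average the connectivity matrices first.

Report each summary's mean, minimum and maximum over repetitions. Your aCompCor version is deterministic and needs one run. If it lands inside the range, say that the winner depends on the run. Fit the age model in every repetition too.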